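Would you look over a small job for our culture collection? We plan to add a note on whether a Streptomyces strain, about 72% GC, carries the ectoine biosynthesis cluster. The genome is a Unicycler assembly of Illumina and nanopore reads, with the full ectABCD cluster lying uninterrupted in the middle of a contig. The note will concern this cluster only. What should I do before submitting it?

You can use the assembly you have. At this GC content, the concern with hybrids built from short reads first is that they can leave out whole clusters. Findings on that differ between labs, so anyone claiming that a strain lacks something should check against an assembly of the long reads alone and the raw reads themselves.

Your cluster is already there in full, and its presence is your only claim. Sequence missing elsewhere would not undermine it, so a second assembly would not change your note.

Do the ordinary annotation review. Align the region with the ectoine cluster of a well-described relative, and confirm the identity, order and full length of the four genes. Record the contig, coordinates, assembler version and annotation method so that users can find the locus again. Keep the wording about gene content, because showing that the strain makes ectoine would take a chemical measurement.

Then submit the note stating that the strain carries an intact ectABCD cluster, citing the Unicycler assembly.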